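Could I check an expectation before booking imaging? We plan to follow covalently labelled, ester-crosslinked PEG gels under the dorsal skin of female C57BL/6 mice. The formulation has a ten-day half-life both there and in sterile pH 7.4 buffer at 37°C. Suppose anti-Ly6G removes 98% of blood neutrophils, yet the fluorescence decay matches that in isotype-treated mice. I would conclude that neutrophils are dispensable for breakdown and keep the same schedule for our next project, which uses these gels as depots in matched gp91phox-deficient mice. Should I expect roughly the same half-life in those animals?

A ten-day half-life corresponds to an effective loss rate of about 0.07 per day. Sterile buffer achieves that rate without cells, enzymes or an oxidative burst, so spontaneous ester hydrolysis can account for essentially all the loss seen under the skin. If cells added an equal contribution, the half-life there would be about five days. Slower hydrolysis in tissue could happen to offset cellular attack, but nothing given suggests that coincidence.

The depletion result is weaker evidence on its own. Removing 98% of blood neutrophils need not empty the implant site, and anti-Ly6G depletion often fades in C57BL/6 mice over this timescale. However, surviving neutrophils would matter only if there were extra degradation to explain, and the buffer comparison leaves little. Covalent labelling likewise makes simple dye leakage an unlikely explanation for the matching curves.

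Loss of gp91phox differs from neutrophil depletion, since it removes the oxidative burst from macrophages too and can exaggerate sterile inflammation. Removing oxidants should barely slow a process that already runs at full speed without them. Extra inflammatory cells could supply more enzymes, but these would act mainly near the surface of a typical PEG network, which here has no stated protease-sensitive linker, while water reacts throughout. Acidification could slow hydrolysis, yet doubling the half-life would take a sustained fall of roughly 0.3 pH units across the gel. That is conceivable in an abscess, but there is no particular reason to expect one around clean PEG.

Roughly the same half-life is therefore the reasonable expectation, with fairly high confidence. Neutrophils are very likely dispensable for breakdown of this formulation, and the imaging can be booked on the existing schedule.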